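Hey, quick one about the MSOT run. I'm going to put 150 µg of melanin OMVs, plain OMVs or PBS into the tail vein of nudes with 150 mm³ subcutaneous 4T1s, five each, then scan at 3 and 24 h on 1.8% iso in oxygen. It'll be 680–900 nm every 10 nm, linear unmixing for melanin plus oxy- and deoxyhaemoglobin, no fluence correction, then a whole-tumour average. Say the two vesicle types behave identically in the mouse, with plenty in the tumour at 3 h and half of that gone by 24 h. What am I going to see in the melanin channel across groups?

Melanin and deoxyhaemoglobin both absorb less towards 900 nm, so I'd expect some blood to leak into the melanin channel, especially in a hypoxic 4T1 without fluence correction. Your 23 wavelengths help, though, because they capture the deoxyhaemoglobin bump near 760 nm that melanin lacks. To fake a melanin-specific difference, the blood would also have to differ between the two vesicle groups, and you've got matched tumours, the same gas and vesicles that behave identically. Any congestion or bleeding caused by the OMVs will be shared, so subtracting the plain group accounts for it.

You should see the melanin OMV tumours clearly highest at 3 h, with their excess over plain OMVs falling to roughly half by 24 h. The raw value needn't halve, because it includes background. Plain OMVs and PBS should both give lower, probably nonzero readings, with plain perhaps above PBS if the vesicles disturb tumour vessels. Melanin minus plain at each time point is your delivery signal.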